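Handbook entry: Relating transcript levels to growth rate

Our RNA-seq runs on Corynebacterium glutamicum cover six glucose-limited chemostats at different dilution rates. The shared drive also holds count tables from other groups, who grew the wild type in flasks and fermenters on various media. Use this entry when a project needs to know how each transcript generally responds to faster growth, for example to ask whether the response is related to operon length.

Do not take the answer from our six runs alone. Their slopes carry our measurement errors and the peculiarities of glucose limitation. Many genes could change sign in another series, and a genome-wide pattern could vanish or reverse.

1. Gather every wild-type, steady-state series covering at least a twofold range of growth rates. Aim for dozens of conditions altogether, because breadth does most to average out individual quirks.

2. Map genes to one reference and convert counts to transcript fractions by dividing by length and renormalizing. This makes the tables comparable.

3. In each series, retain genes detected in at least half the conditions. Add a pseudocount near the smallest detected fraction so that logarithms exist. Repeat with zeros treated as missing, since they can control a fit.

4. Regress ln(fraction) on growth rate within each series, using at least three conditions. Save the slope k and standard error SE. Fitting one merged table would let offsets between laboratories pass for growth effects.

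5. For genes present in most series, calculate Σ(k/SE²)/Σ(1/SE²), so that precise slopes count more. Inspect the weights, because a short series can have a tiny SE by luck.

6. Record sign agreement and each series' own association with operon length, so readers can see the disagreement.

7. Draw about 100 random subsets of conditions at each of several sizes, rebuild the combined slopes, and plot their correlation with operon length against subset size. Noise pulls correlations toward zero, so a curve still strengthening at full size means you probably underestimate the association.

These cutoffs and weights are working defaults, so vary them and see whether the conclusion holds. The result averages over environments, and some disagreement may be real regulation. For a question specifically about glucose limitation, use only glucose-limited cultures.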